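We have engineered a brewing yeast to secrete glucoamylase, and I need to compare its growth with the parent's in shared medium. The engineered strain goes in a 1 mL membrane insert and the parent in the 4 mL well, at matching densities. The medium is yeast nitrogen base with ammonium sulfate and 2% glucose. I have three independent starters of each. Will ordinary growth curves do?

Yes. A large majority of non-producers can suppress both strains when an essential nutrient comes only from a secreted enzyme, as it would on starch. Your cells take up glucose directly, so having 80% parent is no reason to rearrange anything.

Sample both compartments until density levels off. Calculate growth rate from the slope of ln(OD) against time during exponential growth, then compare rates and final densities across your starters. Coculture behaviour varies between systems, so confirm with your usual single-strain controls that each grows well in this medium.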